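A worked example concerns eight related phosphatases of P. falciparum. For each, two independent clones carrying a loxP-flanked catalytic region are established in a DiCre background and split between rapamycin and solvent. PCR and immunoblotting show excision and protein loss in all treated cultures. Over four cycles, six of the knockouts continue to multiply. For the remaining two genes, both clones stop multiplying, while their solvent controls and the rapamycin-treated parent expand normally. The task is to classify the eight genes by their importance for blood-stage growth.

The direct reading is correct: two genes are essential and six are dispensable in vitro.

An absence of growing parasites is ambiguous when growth depends on first obtaining an integrant, as in a direct disruption screen. There, the intended mutation may never have been made, and the gene must remain undetermined. In this example, the modified clones existed before treatment, and inactivation was observed at both the DNA and protein levels. Failure to modify the locus cannot explain the arrest.

Analysis therefore proceeds in the usual way. Plot parasitaemia against time for each clone, correcting for any dilutions, and compare each treated culture with its solvent control. The treated parent shows that rapamycin itself is tolerated, while agreement between clones argues against an incidental mutation. Record the two arrested knockouts as "Essential", citing conditional excision. For the other six, report relative growth beside the classification, since continued multiplication can conceal a substantial fitness cost. All eight assignments are restricted to asexual parasites under the conditions tested.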